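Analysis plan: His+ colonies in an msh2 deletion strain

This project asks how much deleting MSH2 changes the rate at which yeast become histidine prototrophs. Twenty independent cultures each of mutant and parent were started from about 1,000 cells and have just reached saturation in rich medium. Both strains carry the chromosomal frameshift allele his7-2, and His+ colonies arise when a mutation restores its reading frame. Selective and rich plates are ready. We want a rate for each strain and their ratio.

Discarding these saturated cultures would waste sound material, and scaling their rates upward would inflate the answer. The concern about saturation arises when His+ cells report Ty1 movement through his3AI. In that assay, the frequency falls with doublings during regrowth, and early stationary cultures can give apparent rates about sixfold too low relative to mid-exponential ones. Such cultures should be harvested in mid-exponential phase after matched doublings and plated without outgrowth. The suspected, though unproven, cause is a cost of Ty1 activity.

Here, His+ cells arise by frameshift reversion. Selection does not single out cells that have undergone retrotransposition, and rich medium supplies histidine to revertants and nonrevertants alike. We will therefore perform a standard fluctuation analysis.

1. Wash each culture and resuspend it in a known volume of sterile water.
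2. Dilute a very small sample and spread it on rich medium to determine the total viable cells per culture, N.
3. Spread the remainder on histidine-free medium, using several plates if necessary.
4. Incubate at 30°C and count colonies on the same schedule for both strains. Keep zero counts and jackpots in the data.
5. Check that N is similar among cultures of each strain, as the estimator assumes.
6. Estimate m, the expected number of mutations per culture, by maximum likelihood under the Luria–Delbrück distribution. Do not use the mean frequency, which jackpots can dominate.
7. Calculate the rate per cell division as m/N, using each strain's mean N, and obtain 95% likelihood intervals.
8. Divide the mutant rate by the parental rate, and test the difference with a likelihood ratio test that allows for their different final cell numbers.

The report will give both rates, their intervals and their ratio, with no adjustment for harvest phase.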